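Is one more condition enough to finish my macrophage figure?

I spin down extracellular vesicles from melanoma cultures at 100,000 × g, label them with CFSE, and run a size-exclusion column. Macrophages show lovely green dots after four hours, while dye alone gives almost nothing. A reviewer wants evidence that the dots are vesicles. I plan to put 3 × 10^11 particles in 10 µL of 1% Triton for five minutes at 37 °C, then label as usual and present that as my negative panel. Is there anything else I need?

Best answer: Be ready for that panel to look just like your positive one. CFSE reacts with protein amines and the column sorts by size. Vesicles that survive, aggregates from the pellet, and clumps formed during lysis could all end up as green dots. Your clean dye control rules out none of them.

The essential job is to find out whether the particles were really destroyed and removed. I would proceed this way.

First, estimate detergent molecules per lipid as 10^11 × microliters of 1% Triton ÷ particle count, assuming vesicles about 100 nm across. Yours comes to about three, which may be marginal. Try larger volumes and longer incubations.

Second, and most important, examine what comes off the column with and without Triton. Count particles, read fluorescence, and do electron microscopy. Remaining bilayers mean lysis was incomplete. Fluorescent particles with no bilayers point toward aggregates, so consider a density gradient.

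Third, run buffer and fully processed unconditioned medium alongside dye alone. These cover autofluorescence and serum particles, though they miss aggregates made by your melanoma cells.

Fourth, split one pellet evenly and give the macrophages equal eluate volumes. Matching particle counts afterward would cancel the loss you are looking for. Dilute the untreated eluate serially to confirm that your imaging can see a large drop.

Finally, set a threshold from the blanks, exclude large autofluorescent debris, and measure fluorescent area. Report 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations.

A small value supports a detergent-sensitive source. A value near 100 leaves vesicle uptake possible but unproven, so write "cell-associated CFSE-labeled material." A nonsignificant difference could still hide a partial loss. Direct evidence for this problem is narrow and these checks are reasoned precautions, so let your own eluates decide.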